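Does a cell with more mouths drink more? In intact Hydra, gadolinium increases the actin cups that engulf fluid, but dye-filled vesicles show no detectable rise. The cups may stall, or the dye may fail to light up inside the vesicles. Either way, seeing the right shape is no assurance of getting the product, and counting shapes can promise too much.

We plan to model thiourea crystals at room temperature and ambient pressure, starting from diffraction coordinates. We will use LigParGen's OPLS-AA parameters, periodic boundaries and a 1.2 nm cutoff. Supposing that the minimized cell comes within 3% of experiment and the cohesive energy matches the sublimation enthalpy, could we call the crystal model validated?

The minimized cell corresponds to the cup, and order that withstands heat to the filled vesicle. We would have seen only the former, and might endorse an unusable model.

Urea, another small hydrogen-bonded molecule, gives grounds for suspicion. LigParGen can pass both tests while turning its crystal into a dense amorphous solid, probably through overly strong charges. Because it calculates charges afresh, it is effectively a different force field from tabulated OPLS-AA. It works for some other molecules, however, so thiourea needs its own test.

1. Compare the generated charges with tabulated ones where available, looking for much larger differences between hydrogen-bonding atoms.
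2. Simulate about 5 × 5 × 5 cells for at least 10 ns at constant temperature and pressure, scaling axes independently. Include a tabulated control if possible.
3. Reject a model whose molecules lose their order, even if they remain immobile.
4. Count the energy match only if the experimental packing survives.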